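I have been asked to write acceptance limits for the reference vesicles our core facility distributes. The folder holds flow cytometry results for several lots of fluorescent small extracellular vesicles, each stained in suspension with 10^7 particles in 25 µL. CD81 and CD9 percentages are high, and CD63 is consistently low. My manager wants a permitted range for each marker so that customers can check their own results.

Consistent numbers could still be consistently low. A reaction this small can undercount CD63 about fourfold without touching the other two markers, so customers using larger volumes might fail good lots. Simply doubling antibody would not settle it.

I will first restain one lot for each marker at 25 and 100 µL, varying antibody from 2.5 to 20 µg/mL and input down to 2.5 × 10^6, with matched isotypes. Once more volume, more antibody and fewer vesicles all stop raising the percentage, I will remeasure the lots and issue limits with that recipe attached.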